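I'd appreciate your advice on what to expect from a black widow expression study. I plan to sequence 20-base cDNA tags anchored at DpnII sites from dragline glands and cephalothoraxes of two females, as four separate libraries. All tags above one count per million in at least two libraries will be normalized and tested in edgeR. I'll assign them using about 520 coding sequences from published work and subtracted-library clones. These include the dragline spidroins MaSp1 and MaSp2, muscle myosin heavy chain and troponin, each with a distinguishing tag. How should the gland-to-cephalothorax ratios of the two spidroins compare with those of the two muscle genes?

Let's sketch the anatomy first. The dragline glands lie in the abdomen, and their secretory epithelium makes MaSp1 and MaSp2 in bulk. The cephalothorax contains no silk glands but is packed with muscle serving the legs, mouthparts and sucking stomach. We therefore start with two pairs of genes expected to point in opposite directions.

Now we might worry that 520 sequences, some from subtracted libraries, will identify only a small and biased share of the tags. That would matter if we wanted to describe the whole transcriptome or estimate what fraction is gland-specific. Here, though, all four genes are in the reference with distinguishing tags, and normalization uses all tags passing the filter, whether identified or not. Missing annotations cannot shift these ratios. A tissue-specific tag can also pass the filter through its two libraries alone.

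Next we consider tag recovery. Spidroin messages are long and repetitive, and a DpnII site far from the poly(A) tail could leave them badly undercounted. That could distort a ranking of different genes within the gland. But we are comparing the same tag between tissues, so its recovery largely cancels, given similar RNA quality.

Finally, abundant silk transcripts could crowd out other tags in the gland libraries. TMM normalization in edgeR reduces that effect, and any remaining scaling error multiplies all four ratios alike. It can move them relative to one, but cannot change their order.

So we expect MaSp1 and MaSp2 to have gland-to-cephalothorax ratios far above one, and myosin heavy chain and troponin to have ratios well below one. In edgeR, with gland as the numerator, that means strongly positive log fold changes for the spidroins and negative ones for the muscle genes. The exact spidroin ratios will be unstable if cephalothorax counts are near zero, but the separation between the pairs should be clear.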